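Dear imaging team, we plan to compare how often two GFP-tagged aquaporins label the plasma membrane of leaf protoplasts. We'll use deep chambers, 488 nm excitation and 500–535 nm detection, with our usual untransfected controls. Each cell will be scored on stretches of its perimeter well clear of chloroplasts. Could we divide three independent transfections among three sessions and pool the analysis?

Crushing is the usual worry with protoplasts, but your deep chambers take care of that.

You are reading a label in pigmented cells, where native light can be mistaken for it. That requires the two to coincide in both wavelength and position. It happens at chloroplast edges, where autofluorescence can mimic a GFP-labelled envelope, and an assignment needs lifetime or spectral evidence. Your scoring regions, however, lie away from chloroplasts. Their rims cannot draw a line along those stretches, and clear plasma membrane labelling is something ordinary confocal imaging reports well.

Please book the three standard sessions. Run both constructs in each, keep the settings constant, and score coded images. Calculate the labelled fraction for each construct in each transfection, and combine the results with transfection as the replicate.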